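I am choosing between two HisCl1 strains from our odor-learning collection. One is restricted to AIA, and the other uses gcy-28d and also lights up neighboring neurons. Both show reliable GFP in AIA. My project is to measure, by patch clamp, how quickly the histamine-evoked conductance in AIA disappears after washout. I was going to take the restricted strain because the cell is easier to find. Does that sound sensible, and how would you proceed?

Yes, use the restricted strain. Specific drivers risk false negatives when the readout is learning, which other neurons may sustain while AIA is silent. Your readout is the channel's conductance in AIA itself, so such compensation cannot hide it, and a broad line with cell-by-cell knockdown adds nothing.

Identify AIA by GFP, record baseline conductance, apply histamine and follow the decay during washout. Keep perfusion constant, repeat across animals, and include labeled AIA cells lacking HisCl1 as controls. Recovery in intact worms may take longer.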